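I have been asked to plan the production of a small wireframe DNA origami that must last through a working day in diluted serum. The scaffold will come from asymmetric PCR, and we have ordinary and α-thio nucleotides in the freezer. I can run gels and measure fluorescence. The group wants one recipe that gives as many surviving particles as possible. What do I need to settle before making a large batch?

A hasty recipe would use as much analogue as PCR tolerates, and could give me worse particles. Even 50% yields scaffold, but at 35% or more it can fold less efficiently and survive serum less well than at 20%. Misfolding probably explains the loss, though folded but weaker particles may instead come apart in low magnesium. Either way, I must judge by folding and survival.

My starting point is to replace 20% of each dNTP. For a small bipyramid in diluted mouse serum, that can roughly double the intact fraction at ten hours over an unmodified scaffold, although nearly half may still be lost. Using 10% may do little. Our design or serum could shift the best level, so I will check as follows.

1. I will make scaffolds at 0%, 20% and 35% by asymmetric PCR, with 1 µM forward primer, 20 nM reverse primer, 2 mM MgSO₄, 200 µM total dNTPs including analogues, and 1.25 U AccuStart Taq HiFi per 50 µL.
2. I will gel-purify each and anneal it overnight with a tenfold staple excess in TAE with 12 mM MgCl₂. Doubling the staples does not visibly improve folding at 20% or 35%.
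3. I will compare folding by gel, adding atomic force microscopy if I can get access.
4. I will incubate replicates in our serum and in matched nuclease-free buffer for the full working day.
5. I will measure the intact band against its starting value, or use FRET with donor-only controls and a final DNase digestion.

If 20% misfolds or falls apart in buffer, I will try about 15% or adjust the magnesium and annealing. If no level protects enough, I will try a coating, crosslinking or protected staples. Should the unmodified particle already last long enough, I will keep it. Otherwise I will scale up 20%, unless a higher level both folds well and lasts longer.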